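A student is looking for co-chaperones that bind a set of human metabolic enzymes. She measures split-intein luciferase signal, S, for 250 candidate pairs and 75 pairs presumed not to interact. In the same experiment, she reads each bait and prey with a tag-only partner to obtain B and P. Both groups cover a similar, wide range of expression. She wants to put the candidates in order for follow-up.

**Why might S/(B × P) mislead her?**

It assumes background is proportional to B × P. When background increases more slowly, the ratio penalizes well-expressed pairs and flatters faint ones.

**How can she learn the actual relationship?**

She fits log S = α + β·log(B × P) using just the 75 presumed negatives. A slope well below one shows that division would overcorrect.

**Which candidates should come first?**

Those with the largest log S − α − β·log(B × P) should lead, because they most exceed the background expected at their own expression level.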